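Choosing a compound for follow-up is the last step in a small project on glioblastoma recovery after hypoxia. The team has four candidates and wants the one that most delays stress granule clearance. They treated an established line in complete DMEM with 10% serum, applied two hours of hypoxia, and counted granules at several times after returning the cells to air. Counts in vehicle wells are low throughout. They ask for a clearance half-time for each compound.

The usual analysis fits a decay curve to each series, but clearance can be measured only if granules formed first. Write the positive fraction at recovery time t as P(t) = P(0) × S(t), where S(t) is the share of initially positive cells that remain positive, assuming no new ones arise. The half-time is reached when P(t)/P(0) equals 0.5. With P(0) near zero, that ratio is mostly noise.

P(0) depends in turn on what bathed the cells. Many DMEM formulations include 1 mM sodium pyruvate, which can prevent hypoxic granule formation. The ranking therefore needs a medium that permits assembly, which leads to this procedure.

1. Check the formulation. Pilot growth medium, pyruvate-free medium, and the latter with 1 mM pyruvate added, under both hypoxia and normoxia. The evidence for inhibition is slim, and the add-back tests it in this line.
2. An hour before exposure, rinse the cells into pyruvate-free, high-glucose DMEM with glutamine and 10% serum. Add compound or vehicle now, and prepare matching normoxic wells.
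3. Withdraw half the medium just before gassing, to reduce dissolved oxygen.
4. Flush with 95% nitrogen and 5% CO2 for ten minutes to get below 1% oxygen. Begin with two hours in total, reflushing halfway, and adopt the shortest exposure that gives a clear response with negative normoxic controls.
5. Fix one set immediately for P(0). Fix others across two hours of recovery, sampling closely at first, because granules normally dissolve in 15–30 minutes.
6. Score cytoplasmic foci containing both TIAR and G3BP2 in about ten fields and at least 100 cells per condition, in triplicate. Record the percentage positive and granules per positive cell.
7. Read each half-time from P(t)/P(0), and compare it with vehicle.

Granules in drug-treated wells would not vindicate the original medium. Persistence caused by raloxifene with hypoxia, for example, can occur despite pyruvate. The vehicle wells must respond too, or there is no baseline against which to measure a delay.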